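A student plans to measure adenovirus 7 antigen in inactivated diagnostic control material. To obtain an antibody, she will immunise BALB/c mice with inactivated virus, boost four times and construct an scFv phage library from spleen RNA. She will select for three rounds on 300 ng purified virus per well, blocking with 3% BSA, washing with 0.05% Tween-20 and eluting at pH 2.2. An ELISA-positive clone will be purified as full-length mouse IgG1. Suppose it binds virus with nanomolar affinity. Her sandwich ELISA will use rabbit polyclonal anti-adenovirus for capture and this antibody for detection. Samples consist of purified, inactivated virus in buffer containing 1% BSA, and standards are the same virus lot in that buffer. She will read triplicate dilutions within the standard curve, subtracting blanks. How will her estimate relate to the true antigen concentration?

What matters to me is whether a given amount of antigen produces the same signal in a sample as in a standard. Both contain the same virus lot in the same buffer, so capture efficiency, antibody affinity and any epitope changes from inactivation apply equally and cancel in the calibration.

I do wonder whether panning on coated wells could yield a sticky clone that binds plastic, BSA or unrelated proteins. That happens, although an immunised library, Tween washes and nanomolar virus binding by the purified IgG make it less likely here. To bias her result, the antibody would need something to bind that differs between samples and standards, and these samples offer nothing of the kind. Binding to BSA or rabbit capture antibody would appear in the blanks too. It would have to be strong enough to flatten the standard curve, which she would see.

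Could the polyclonal capture antibody occupy the detection epitope? A virion carries many copies of its capsid proteins, and those facing away from the plate remain available, so I expect little interference.

Her estimate should therefore match the true antigen concentration within ordinary ELISA error, roughly 10 to 20%, with dilution-corrected values agreeing and no systematic bias in either direction. It will be expressed in the units assigned to the standard lot and be as accurate as that assignment.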